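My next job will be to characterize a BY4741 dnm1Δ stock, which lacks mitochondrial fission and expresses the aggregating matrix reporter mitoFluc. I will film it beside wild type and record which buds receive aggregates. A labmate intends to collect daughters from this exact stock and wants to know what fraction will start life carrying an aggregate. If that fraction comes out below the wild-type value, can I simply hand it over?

Yes, I can. In BY4741 with mitoFluc, dnm1Δ keeps aggregates mainly in mitochondrial nets, and fewer buds inherit them. That would be a problem if I were inferring that retention needs no remodeling, and I would then add the tubular strain that also lacks the fusion gene FZO1.

But my labmate wants the behavior of this very stock, and its nets are part of that behavior however they act. I'll divide the buds receiving any aggregate by all buds scored and hand over the dnm1Δ fraction with the wild-type value beside it.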